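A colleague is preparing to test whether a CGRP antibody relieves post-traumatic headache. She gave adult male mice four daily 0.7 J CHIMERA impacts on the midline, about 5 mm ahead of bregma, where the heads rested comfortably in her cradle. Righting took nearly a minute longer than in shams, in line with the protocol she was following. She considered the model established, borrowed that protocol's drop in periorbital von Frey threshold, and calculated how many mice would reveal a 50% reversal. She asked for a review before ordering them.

Hold the order, because these mice may have almost no allodynia to reverse. On this schedule, impacts over bregma should clearly lower thresholds six days after the last hit, whereas impacts about 5 mm forward are likely to leave them near sham. Both delay righting similarly, so her check established only loss of consciousness. An effective antibody could look useless.

She should reposition the head using external landmarks and ink the piston to verify contact over bregma. Next, she should pilot sham, bregma and her old position at the same energy, estimating the difference between sites with a confidence interval. That check matters because the evidence on placement is thin and confined to males at one time point. Grimace scores around day five and trigeminal ganglion Egr1 around day seven can confirm the phenotype.

The power calculation can then use her own bregma data. For 80% power at a two-sided 5% level, she needs roughly 16 × (SD/Δ)² mice per arm, where SD is the standard deviation of thresholds and Δ is half the gap between sham and bregma means.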